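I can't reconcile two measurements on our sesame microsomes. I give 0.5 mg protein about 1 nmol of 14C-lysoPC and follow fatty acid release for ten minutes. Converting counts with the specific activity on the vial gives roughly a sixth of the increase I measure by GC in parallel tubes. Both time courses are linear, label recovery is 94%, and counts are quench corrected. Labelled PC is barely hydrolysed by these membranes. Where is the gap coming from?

The likeliest cause is isotope dilution by lysoPC already in the microsomes. The vial's specific activity only applies if your 1 nmol is the whole substrate pool. About 5 nmol of endogenous lysoPC per tube, or 10 nmol/mg, is plausible for oilseed microsomes and would dilute it sixfold without affecting label recovery.

Extract a zero-time sample, isolate lysoPC by TLC and quantify it by GC, adding 17:0 lysoPC before extraction. Divide the added dpm by total lysoPC, endogenous plus added, and recalculate. Use a few mg of protein so the band is easy to measure.

If that pool is too small, GC is probably also seeing fatty acid from other lipids. Your PC result argues against PC, but triacylglycerol carried over from oil bodies is plausible in sesame. Run tubes without added lysoPC and compare fatty acid gained with lysoPC lost. A large excess indicates another source, which removing the fat layer thoroughly and washing the membranes should reduce. Compare individual fatty acids too, since a palmitoyl tracer may not track endogenous oleoyl and linoleoyl species.

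For future assays, keep added lysoPC at or below the measured pool and correct for dilution. A large excess can favour hydrolysis over transacylation, in which two lysoPC molecules form PC. Sesame may not respond this way, so check the product split at 0.5, 1, 2 and 5 times the pool. If you only want maximal hydrolysis rates, add enough cold lysoPC to dominate the endogenous pool, for example 10 nmol with 50 µg protein in 200 µl. Recheck linearity, because lysoPC is a detergent.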